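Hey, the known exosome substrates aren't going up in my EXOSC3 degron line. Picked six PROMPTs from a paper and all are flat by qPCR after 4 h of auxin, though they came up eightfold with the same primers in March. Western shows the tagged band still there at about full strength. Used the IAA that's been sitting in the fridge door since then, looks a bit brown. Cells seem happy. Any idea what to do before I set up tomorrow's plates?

Your auxin has most likely gone off. IAA degrades in solution, especially with light, and browning is a sign of that. With EXOSC3 still at full strength, flat PROMPTs are what you'd expect, and the March result already vouches for your targets and primers.

Make a fresh stock from powder, which should be white to off-white. I'd use 500 mM, in water for the sodium salt or DMSO for the free acid, and dilute it 1:1000 into warm medium for 500 µM, unless you used a different dose in March. Freeze single-use aliquots at -20 °C, protected from light. If the powder is brown too, borrow some.

If you have spare cells today, treat one well each with fresh IAA, old IAA and vehicle for 2 h, then blot. Substantial loss of the band with fresh IAA alone settles it. Otherwise, add those wells to tomorrow's plates, take them at 4 h, and keep parallel samples in TRIzol at -80 °C until the western confirms depletion. Thawing an early vial now could save you several days if the line turns out to be the problem.

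If fresh IAA also fails, the next suspect is lost or silenced TIR1, particularly if the cells have been growing since March. Blot for TIR1 or its tag, ideally beside early-passage cells, and if it's down, switch to the early vial under the appropriate selection. If your TIR1 is inducible, check that doxycycline went in, and give it fresh dox overnight before the auxin. Should the early cells fail too, try a different lot of IAA before recloning anything.

Once the band disappears, rerun the same six PROMPTs with a no-RT control, and include leftover March RNA as a positive control if you have any.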